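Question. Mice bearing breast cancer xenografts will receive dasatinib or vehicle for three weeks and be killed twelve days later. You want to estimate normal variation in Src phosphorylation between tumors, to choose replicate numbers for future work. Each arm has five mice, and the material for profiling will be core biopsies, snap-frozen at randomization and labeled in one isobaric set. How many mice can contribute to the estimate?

Model answer. Counting animals from a drug arm as normal would usually call for care, because tissue can stay altered after a long treatment has left the blood. Xenografts given weeks of dasatinib can show reduced phosphorylation of Src family kinases and their substrates for another one to three weeks. Pooling the terminal tumors could therefore pass off a drug effect as natural variation.

Whatever produces that persistence, however, the tissue must first have been exposed. These biopsies are frozen at randomization, before any dose, and nothing later given to the mouse can change them.

All ten mice can contribute. Pool the arms, calculate the standard deviation of the log2 intensities at each site, and use it in the usual power calculation.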